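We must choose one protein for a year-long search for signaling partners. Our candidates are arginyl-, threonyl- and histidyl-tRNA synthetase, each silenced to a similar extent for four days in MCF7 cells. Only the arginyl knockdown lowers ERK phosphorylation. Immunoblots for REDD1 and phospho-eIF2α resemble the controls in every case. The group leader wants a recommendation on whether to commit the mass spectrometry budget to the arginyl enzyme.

The choice depends on what those bands measure. Abundance follows dP/dt = s − kP, settling at s/k. If synthesis s and degradation constant k both fall threefold, REDD1 looks unchanged. Phospho-eIF2α covers only one inhibitory route, so your hit might simply impair translation most.

Short-pulse incorporation instead approximates s multiplied by time. Measure two-hour, acid-precipitable [³⁵S]methionine/cysteine incorporation per cell for every knockdown, subtract cycloheximide-blocked background, and divide by the similarly corrected control. Match any deficit with cycloheximide, and separately lactimidomycin, for four days. If ERK responds likewise, translation could explain the hit, so hold the budget.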